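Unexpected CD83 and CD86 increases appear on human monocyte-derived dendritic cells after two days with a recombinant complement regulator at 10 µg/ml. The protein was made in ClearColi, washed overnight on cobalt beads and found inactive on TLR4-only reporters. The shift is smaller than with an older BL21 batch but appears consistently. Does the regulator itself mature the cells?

Bacterial stimulants may remain despite TLR4 inactivity, and polymyxin B resin can greatly diminish them. Rotate the regulator with washed resin, 200 µl per milligram, at room temperature for 8 hours, then remeasure its concentration.

This recipe is provisional, so check matched doses before and after treatment on THP-1 NF-κB reporters expressing added CD14, TLR4 and MD2. CD14-poor cells can underreport the contamination however well they sense synthetic TLR2 ligands. When 10 µg/ml matches buffer, reassess maturation beside an empty-vector preparation processed the same way.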